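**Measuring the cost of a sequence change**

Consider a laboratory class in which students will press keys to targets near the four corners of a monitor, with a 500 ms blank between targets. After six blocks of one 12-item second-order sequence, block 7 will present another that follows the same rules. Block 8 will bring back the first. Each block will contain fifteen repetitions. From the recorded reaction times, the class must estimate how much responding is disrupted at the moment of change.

Participants do not stop adjusting during a test block. Their anticipatory gaze can start turning towards the new sequence within about two or three repetitions, and turn back as readily. Knowing the shared rules may speed learning, or people may simply abandon old predictions and guess among permitted locations.

The standard score, block 7 minus the mean of blocks 6 and 8, may consequently understate initial disruption, although by how much is unknown. Recovery lowers block 7's average, while lingering slowness in block 8 raises the baseline.

Keep this score, and chart median correct reaction time for every repetition. In each block, subtract repetitions 14–15 from repetitions 1–2. Deduct block 6's result from the other two to account for drift.

Where early responses are meaningfully slower, try measuring initial cost as repetitions 1–2 of block 7 minus those of block 6. Use block 8 as a baseline only after it levels off. Because these separate scores are unvalidated and short windows are noisy, check split-half reliability, then report the early and standard scores together.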